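It is easy to conclude that tryptophan starvation leaves a Chlamydia transcript complete, because tryptophan-free medium stalls growth without depleting the transcript's far end. Yet harsher starvation can deplete it. That response probably needs a deeper shortage than growth arrest does.

Similarly, soil bacteria are screened for compounds that let penicillin stop a resistant bacterial lawn. Weak producers can look inactive at the customary penicillin dose, probably because the lawn's partly inhibited defence still copes, but show up at tenfold more. In each case, an input sufficient for one response conceals another.

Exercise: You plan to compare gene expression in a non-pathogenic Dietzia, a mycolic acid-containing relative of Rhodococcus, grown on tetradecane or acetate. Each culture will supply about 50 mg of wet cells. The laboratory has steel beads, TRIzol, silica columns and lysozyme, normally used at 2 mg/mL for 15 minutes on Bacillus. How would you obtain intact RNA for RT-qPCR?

Solution: The only dose on offer was set for an easily opened cell. A less sensitive target may give no sign of responding at such a dose, though fully capable of it. The Bacillus digestion is our mild starvation or low penicillin, and Dietzia may be the overlooked responder. An empty extract could make you reject lysozyme prematurely.

Rhodococcus and Gordonia, despite their waxy envelopes, reliably yield intact RNA with concentrated lysozyme and a silica column. Steel beads, or lysozyme followed by TRIzol, mostly fail. That Dietzia behaves likewise is only a suspicion, so run a pilot on both substrates.

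Digest 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme for an hour at 37 °C, without detergent, beside standard-dose and enzyme-free portions. Purify on columns and treat with DNase. Adopt the strong digestion if it improves recovery and gives distinct 23S and 16S bands, with an intensity ratio near 1.5.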